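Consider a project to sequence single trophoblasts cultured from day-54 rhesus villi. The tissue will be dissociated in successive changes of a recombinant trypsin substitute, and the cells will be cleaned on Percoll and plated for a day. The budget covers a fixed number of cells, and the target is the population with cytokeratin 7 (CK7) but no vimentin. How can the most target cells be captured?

With mild trypsin, such cultures contain about 1% stroma whether harvested early or late, but double-positive cells fall from roughly half (rounds 1–3) to a few percent (rounds 4–8).

Target fraction equals CK7-positive fraction minus double-positive fraction. The first term barely changes, so the second decides, and stopping early roughly halves the target fraction.

A substitute enzyme need not preserve this pattern. Therefore run eight rounds, purify and plate both pools, and measure both terms by co-staining. Sequence rounds 4–8 if plentiful and around 90% target or better; otherwise choose among separately tested rounds.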